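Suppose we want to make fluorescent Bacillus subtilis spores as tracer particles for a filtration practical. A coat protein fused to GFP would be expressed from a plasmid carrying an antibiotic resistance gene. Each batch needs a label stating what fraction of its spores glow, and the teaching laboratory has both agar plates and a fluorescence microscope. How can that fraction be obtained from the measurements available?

Most people would first measure the resistant fraction, m, and use it as the labeled fraction, p. Let a be the chance that a marker-carrying spore glows, and b the chance for a spore without the marker. Assuming viable spores represent the batch, p = ma + (1 − m)b. The shortcut p = m follows if we assume a = 1 and b = 0.

Plating tests neither value, because resistance belongs to the spore, whereas its label comes from the mother cell. For plasmid-borne CotY and ExsY exosporium fusions in Bacillus anthracis Sterne, spores stay dark even with m near one. That is a reason to check a B. subtilis coat fusion.

So measure p directly. Select n spores, a few hundred, in brightfield and score them against an untagged control. Treating spores as independent gives standard error sqrt(p(1 − p)/n). Obtain m from the same batch by plating without antibiotic and patching onto selective plates.

Near-complete labeling justifies keeping the plasmid, and matching dark and sensitive fractions call for better maintenance. A clear excess of dark spores calls for a single chromosomal copy, dimmer but expected to label more consistently. Put the counted p on each batch.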